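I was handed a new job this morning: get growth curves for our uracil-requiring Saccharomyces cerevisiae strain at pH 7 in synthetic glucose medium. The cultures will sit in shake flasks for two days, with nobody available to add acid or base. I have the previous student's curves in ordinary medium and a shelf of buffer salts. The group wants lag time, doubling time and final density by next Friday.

These curves arise as cells consume nitrogen, and consuming ammonium acidifies the medium. Switching entirely to urea would raise pH and could slow growth badly. Nor can I simply buffer harder, because even about 35 mM citrate-phosphate causes a long lag at pH 7. I'll balance the drift with 2.5 g/L each of ammonium sulfate and urea in ammonium-free base. Then 16.5 mM Na₂HPO₄ with 1.8 mM citric acid should suffice. I'll adjust the pH, filter-sterilize and check growth against ordinary medium, sampling pH throughout and expecting roughly a half-unit drop at most.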